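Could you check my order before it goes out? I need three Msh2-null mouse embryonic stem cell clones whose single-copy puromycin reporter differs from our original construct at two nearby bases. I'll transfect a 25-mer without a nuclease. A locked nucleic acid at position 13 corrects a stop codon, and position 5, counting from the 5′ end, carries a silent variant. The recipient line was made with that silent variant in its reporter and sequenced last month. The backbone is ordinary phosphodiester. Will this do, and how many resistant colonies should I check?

Yes, order it as drawn. A base near the 5′ end is at risk when the oligo has to deliver it. That arm is apparently cut off after annealing, so the selected central change often enters the genome alone. Such a job calls for three phosphorothioate linkages immediately 3′ of the outer change.

Your recipient line, however, already has the silent variant. Position 5 matches the chromosome, and the only mismatch is at 13. If the arm is removed, replication copies the same variant from the template, so there is nothing to rescue.

Transfect as usual, alongside a no-oligo control to show the background of spontaneous resistance. Allow your normal recovery time, then select with puromycin. Provided the control plate is nearly empty, pick about six well-separated colonies and sequence across the site. Essentially every correctly repaired clone should have both bases, so the extra picks simply cover poor growth, mixed colonies and failed reads. Expand three with clean traces and freeze the others.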